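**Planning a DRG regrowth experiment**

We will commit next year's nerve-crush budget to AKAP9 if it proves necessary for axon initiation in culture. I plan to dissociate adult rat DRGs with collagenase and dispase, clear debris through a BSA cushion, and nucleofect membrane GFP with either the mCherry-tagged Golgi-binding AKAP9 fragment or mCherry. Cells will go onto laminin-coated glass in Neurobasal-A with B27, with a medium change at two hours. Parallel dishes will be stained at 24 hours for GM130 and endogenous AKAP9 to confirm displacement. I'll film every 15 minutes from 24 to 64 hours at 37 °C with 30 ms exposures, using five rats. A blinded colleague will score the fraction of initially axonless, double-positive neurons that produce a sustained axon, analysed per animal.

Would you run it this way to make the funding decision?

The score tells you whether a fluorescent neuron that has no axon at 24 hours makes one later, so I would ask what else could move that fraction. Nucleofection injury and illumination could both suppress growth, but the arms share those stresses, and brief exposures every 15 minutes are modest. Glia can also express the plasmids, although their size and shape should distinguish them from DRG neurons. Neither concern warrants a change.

Could the fragment itself make neurons too sick to grow? The design cannot answer that, but the few experimental results on this construct suggest that it lowers viability over multi-day recordings, although the timing is not well defined. Your mCherry arm lacks that burden, so the deaths would look like a specific initiation block. Staining at 24 hours shows displacement and says nothing about later health, and blinding cannot change the score. Dropping dead cells could leave mainly weak expressers.

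I would switch to BFP-marked AKAP9 CRISPR knockout against a non-targeting guide, nucleofecting 0.5–1 µg per plasmid before plating. Keep the 24–64 hour movies, confirm depletion at 48 hours, and count deaths separately. Commit the budget only if initiation falls while survival matches controls.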